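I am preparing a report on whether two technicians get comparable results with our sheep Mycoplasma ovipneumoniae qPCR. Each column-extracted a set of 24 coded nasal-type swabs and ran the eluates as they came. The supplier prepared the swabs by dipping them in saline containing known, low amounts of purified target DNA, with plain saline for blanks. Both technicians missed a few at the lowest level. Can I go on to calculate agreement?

Yes, calculate it from the results you have. The usual concern with sheep nasal swabs is that material collected from the animal can inhibit PCR despite column purification. With those specimens, testing a 1:10 dilution alongside the original can expose many hidden positives. Your swabs held only saline and purified DNA, with no mucus, debris or host cells, so that source of inhibition is absent. Diluting would just push the weakest samples further below detection.

Make a two-by-two table of the technicians' calls, and report the percentage agreement with a confidence interval. Give each person's detection rate at each supplied level, and confirm that the blanks were negative. For swabs that both detected, plot the difference in Cq against the mean Cq to reveal any consistent offset.

Scattered misses at the lowest level are expected when very few copies reach a well, so they need not indicate poor technique. State that the report covers operator agreement on a clean panel and does not measure sensitivity in animals.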